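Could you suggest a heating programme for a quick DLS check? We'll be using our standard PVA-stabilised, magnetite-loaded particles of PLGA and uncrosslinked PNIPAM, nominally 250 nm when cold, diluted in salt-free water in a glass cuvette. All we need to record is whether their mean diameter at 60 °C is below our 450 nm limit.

Hot PNIPAM is notorious for clumping in saline, but your water contains no salt. You will, though, be crossing a transition at which structure can become fixed by the speed of the crossing, possibly because speed governs how many new globules form. With these particles, rapid heating can halve the diameter, while very slow heating barely reduces it.

For that to mislead you, different rates would have to put the result on opposite sides of your limit. Your particles begin some 200 nm below it, and both fast and slow heating make them smaller. The rate may well change the diameter, but it cannot change your answer.

Use the instrument's ordinary programme. Read at 25 °C, let it bring the sample to 60 °C, take five readings and compare their mean with 450 nm.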